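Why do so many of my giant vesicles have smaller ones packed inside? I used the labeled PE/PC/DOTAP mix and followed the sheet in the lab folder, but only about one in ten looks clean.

My best bet is a film that is too thick or uneven. Stacked layers swell together and close around one another, trapping smaller vesicles. I haven't seen your sheet, but try a half and a quarter of its lipid load. A good starting point is 5 to 10 µL of 1 mg/mL spread over about 4 cm² per slide, followed by one to two hours under vacuum. The film should look faint and even, without rings or ridges.

The mixture itself is the next suspect. PE favors curved, nonbilayer structures and hydrates poorly, while highly charged films often respond less well to electroformation, so a protocol written for PC may not transfer. Try growing in salt-free 200 mM sucrose at 10 Hz and about 1 V RMS across a 2 mm gap for one to two hours, above the transition temperature of any saturated lipid. If your experiment allows it, replace some PE with PC, keeping PE below roughly 30 mol%. Use fresh stocks if yours are old.

The third possibility is osmotic shrinkage after growth, which leaves spare membrane that can bud inward. Match the outside solution to the sucrose within a few percent by osmometer, seal the observation chamber, and transfer slowly with a cut tip.

To separate these in one session, grow your usual film, a thinner one and plain DOPC, then inspect each in its own sucrose before and after your normal dilution. Improvement with less lipid points to the film, clean DOPC alone points to the mixture, and inclusions appearing after dilution point to handling. Count about 50 vesicles per condition.

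If the mixture is at fault and is mostly DOPE/DOTAP with about 5 mol% aromatic dye, try growing near 3 °C, provided it contains no high-melting lipid. That much dye can promote connections between bilayers at room temperature. Cooling may not help with PC present, so compare cold and room-temperature runs at identical settings.

If none of this helps, try swelling on dried PVA gel, bearing in mind that polymer traces can affect mechanical measurements. Some nested vesicles are normal, and one in ten may be enough for single-vesicle work. Pick those with an empty interior and a uniform rim in the dimmest brightness class, as they are probably unilamellar.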